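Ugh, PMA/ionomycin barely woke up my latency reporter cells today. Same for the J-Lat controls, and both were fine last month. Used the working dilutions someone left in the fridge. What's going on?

My bet is the fridge dilutions, especially the PMA. It loses activity in aqueous solution, sticks to plastic and is light sensitive, and dilute ionomycin doesn't keep reliably either. Two lines failing together points to something shared, and PMA does most of the work in J-Lats.

Make fresh dilutions from frozen DMSO stocks and use last month's doses, or about 20 ng/mL PMA with 1 µM ionomycin, for 24 hours. On one plate of J-Lats, compare DMSO, the old dilutions, the fresh ones and 10 ng/mL TNF-alpha, which activates the LTR without depending on either drug. If fresh works and old doesn't, toss the fridge tubes. If only TNF works, recheck the dilution arithmetic and replace the frozen stocks. Put your reporter cells on the same plate so that a good result also gets your experiment back.

If nothing works, suspect the cultures next. Overgrowth, a new serum lot or mycoplasma could affect both lines, and responsiveness can drift with passage. Check viability, test for mycoplasma and thaw an early vial, keeping it between about 0.2 and 1 million cells per mL for a week before retesting.

The readout is less likely, but you can check it now by comparing today's files and settings with last month's. Fluorescent beads or any GFP-positive cells will expose a detector problem. Look at scatter too: lots of death only in treated wells suggests too much ionomycin or DMSO, so those tubes may not be the concentration you assumed.

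For next time, keep your own single-use DMSO aliquots in the dark at minus 20°C, and dilute into medium just before use.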